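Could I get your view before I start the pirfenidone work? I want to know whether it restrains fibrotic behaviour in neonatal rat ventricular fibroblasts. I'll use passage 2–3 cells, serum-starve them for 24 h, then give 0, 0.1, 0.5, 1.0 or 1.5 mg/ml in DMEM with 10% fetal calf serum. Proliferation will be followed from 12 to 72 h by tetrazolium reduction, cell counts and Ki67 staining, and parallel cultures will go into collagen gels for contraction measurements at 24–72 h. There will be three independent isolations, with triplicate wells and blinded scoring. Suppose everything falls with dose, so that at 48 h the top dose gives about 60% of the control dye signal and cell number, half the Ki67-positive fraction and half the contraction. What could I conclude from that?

My first thought is that 1.5 mg/ml is about 8 mM, high enough to make me ask whether the cells are simply dying. Tetrazolium signal and counts would both fall if they were. But the two fall together, so dye reduction per remaining cell is roughly preserved, and Ki67 is a fraction of surviving cells, so cell loss alone would not readily halve it. Reaching 60% of control requires only about three-quarters of a doubling to be lost over 48 hours, which a halved cycling fraction could reasonably explain. I therefore see no need to invoke substantial killing, although sublethal stress can also arrest cells. Counts that hold steady or rise over the time course would support this, and LDH release and recovery after washout would check it.

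I also wonder whether the gels contract less because they contain fewer cells. That could contribute by 72 hours, but fibroblasts generally divide slowly in contracting collagen, so I would not carry the monolayer deficit over to the gels. Reduced contraction at 24 hours, with similar viable cell numbers, would point to less contraction per cell.

I would conclude that pirfenidone dose-dependently restrains proliferation and collagen gel contraction in these serum-stimulated neonatal fibroblasts, most likely through slower cycling and reduced contractile activity. That supports an antifibrotic effect in culture. It does not identify a specific pathway, show reduced collagen synthesis or establish efficacy in the heart, particularly as the top dose is far above clinical plasma concentrations.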